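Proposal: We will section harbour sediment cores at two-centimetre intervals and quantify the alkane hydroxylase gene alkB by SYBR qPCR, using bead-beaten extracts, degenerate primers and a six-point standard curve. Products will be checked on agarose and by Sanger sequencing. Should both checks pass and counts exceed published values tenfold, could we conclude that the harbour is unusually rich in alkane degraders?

Review: The claim depends on a product drawn from a very mixed source being all one thing. Whenever components coincide in the property measured, their combined signal tends to be booked to the expected one. In mass spectra of dissolved organic matter, even a neatly symmetrical peak can conceal several compositions of nearly identical mass.

Here, degenerate primers could copy unrelated sediment genes of similar length, and SYBR would add them to alkB, making an ordinary harbour look exceptional. With broad assays for other hydrocarbon genes in groundwater, a correct band and Sanger match can coexist with a product whose distinct sequences mostly cannot be identified as target. For alkB in sediment this is a suspicion, but it is enough to regard the counts as possibly too high.

Please add comparable uncontaminated cores and deep-sequence products from high, low and background samples. Put adapters on every primer, keeping the qPCR proportions, and search a general database so that unrelated genes can be recognised. Multiply apparent copies by the target read fraction, with and without unresolved reads. This is not a validated correction, but it should show whether the harbour's excess over background holds up.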